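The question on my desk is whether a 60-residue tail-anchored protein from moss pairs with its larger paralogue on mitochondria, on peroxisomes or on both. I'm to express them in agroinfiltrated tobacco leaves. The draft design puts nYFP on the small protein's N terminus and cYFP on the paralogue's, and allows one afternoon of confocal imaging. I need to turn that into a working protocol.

A quick answer from that design could say "peroxisomes only" or "mitochondria only" when another configuration would light up both. Tiny membrane proteins can give convincing fluorescence in both reciprocal pairings while one pairing misses an organelle. That happens in leaves with the viral protein P3a and its partner P17, and P3a's homodimer changes compartment when the tags change ends. I should be ready for similar behaviour from the moss protein and look for it.

The constructs come first. I need the small protein with nYFP in front, cYFP in front, nYFP behind and cYFP behind, each matched to the paralogue bearing the other half. An N-terminal tag is the natural choice for a tail-anchored protein, and a C-terminal one may disturb insertion or leave the halves on opposite sides of the membrane. I therefore won't read a dark combination as absence.

Second, I'll fuse a complete fluorescent protein to each end of the small protein and express those alone. That shows where it travels without needing complementation. I'll try several inoculum densities, because a full-length fusion's pattern can vary with dose.

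Third, I'll set up the split combinations in parallel, with negative controls and mitochondrial and peroxisomal markers. Equal parts of each strain at a combined OD600 no higher than 0.3, viewed live after three days, is a reasonable starting point. A couple of further dilutions are inexpensive insurance.

Fourth, I'll select cells before merging channels, score both organelles, and give each configuration its own row in the report. An organelle appearing in a single row will be listed as unconfirmed, since no row is guaranteed to represent the untagged pair.

Should the rows conflict, one follow-up would be to alter the suspected targeting tail while keeping the tag at the N terminus. For now, I'll hold off on mutants, expand the design to four combinations and ask for more microscope time.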